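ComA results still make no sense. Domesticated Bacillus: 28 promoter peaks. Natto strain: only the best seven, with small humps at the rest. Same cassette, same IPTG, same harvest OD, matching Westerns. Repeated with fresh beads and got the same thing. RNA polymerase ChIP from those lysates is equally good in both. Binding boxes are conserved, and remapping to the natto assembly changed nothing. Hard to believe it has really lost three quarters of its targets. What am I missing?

My bet is that less ComA is phosphorylated in the natto strain at harvest. Those humps suggest lower occupancy, and Westerns don't report activity.

- ComX signalling may differ at the same OD. Try later harvests or natto conditioned medium, since ComX is pherotype-specific.
- Extra Rap proteins, including plasmid-encoded ones, may inhibit ComA even when phosphorylated. Check the assembly, then delete candidates or add their Phr peptides.
- Untagged ComA, if still present, may compete. Delete the native copy.

First, compare both strains on Phos-tag gels (cold, unboiled extracts) at your current IPTG and about fourfold more, confirming that protein rises. Measure srfA transcripts from mid-exponential into stationary phase, fixing cells alongside for ChIP-qPCR at two strong and two weak sites. Late recovery points to timing, while persistently low srfA suggests weak signalling or Rap inhibition. Normal srfA with poor ChIP suggests competition.

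Regulators vary, so check that the humps grow with induction, then sequence both strains at both doses. Compare enrichment site by site, keeping non-promoter peaks separate, since phosphorylation differences can hide sites in either strain.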